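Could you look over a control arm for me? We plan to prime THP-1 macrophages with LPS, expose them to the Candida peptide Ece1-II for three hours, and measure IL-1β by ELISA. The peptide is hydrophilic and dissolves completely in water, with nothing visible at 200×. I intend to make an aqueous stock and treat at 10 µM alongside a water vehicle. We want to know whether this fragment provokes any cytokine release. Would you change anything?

Your plan is sound. Solvent becomes a concern with hydrophobic candidalysin, which forms microparticles in water, loses roughly tenfold in cytotoxicity, and releases IL-1β from THP-1 cells through NLRP3, whereas 1 µM from a DMSO stock does not need NLRP3. Labs differ on that result, so candidalysin users should start in DMSO and check their lot for particles and NLRP3 dependence. Your peptide demonstrably dissolves in water, which leaves no solubility problem for DMSO to fix. Make the aqueous stock, treat at 10 µM, and compare with your water vehicle.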